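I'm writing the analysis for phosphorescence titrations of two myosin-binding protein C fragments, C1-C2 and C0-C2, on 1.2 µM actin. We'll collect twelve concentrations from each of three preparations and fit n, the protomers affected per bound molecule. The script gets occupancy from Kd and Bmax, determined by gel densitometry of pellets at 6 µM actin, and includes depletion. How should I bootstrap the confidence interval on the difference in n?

Look first at the input that your script computes for conditions where it was never observed. Parameters fitted at one concentration can be systematically wrong at another, and resampling can't reveal an error that all the samples share.

That input is occupancy, v. At low occupancy, the data essentially fix the product of n and v, so doubling v roughly halves n. An overestimate of that size is plausible when these fragments move to fivefold lower actin, and it can strike one construct alone. It is unexplained and not widely tested, but it could give you a tight interval around a false difference. Your depletion term is needed, yet it addresses the opposite error: neglecting depletion underpredicts binding at lower actin.

Replace the calculated values with occupancies measured for each fragment at 1.2 µM actin. Cosediment about 170 µl per point across all twelve concentrations, with label, phalloidin, buffer and temperature as in the cuvette. Then fit the angular amplitudes to θ(v) = θsat − (θsat − θ0)(1 − v)^n, where θ0 is the bare-actin value, and claim cooperativity only if this clearly beats a straight line. Treat n as approximate, report it separately from maximal restriction, and resample the matched binding data along with the spectroscopy.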